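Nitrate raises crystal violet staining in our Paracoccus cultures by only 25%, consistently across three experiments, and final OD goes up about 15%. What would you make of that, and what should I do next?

I'd read it as a reproducible but small effect that is mostly explained by extra growth. Dividing 1.25 by 1.15 leaves only about 9% more stain per unit OD, which is within the usual scatter of this assay. More growth also makes sense, because denitrifying Paracoccus can respire nitrate once static wells run short of oxygen. A specific biofilm effect remains possible, since final OD is only a rough measure of total growth.

I'd do one more focused round, in this order:

1. Reanalyze what you have. Subtract blanks, calculate stain per OD and plot the nitrate to control ratio for each experiment, counting experiments as your replicates. If the ratios straddle 1, you have little evidence of anything beyond growth.
2. Run a time course with 0, 5, 10 and 20 mM nitrate, staining separate plates at about 12, 24, 48 and 72 hours. Plot stain against OD. If all conditions fall on one curve, growth is the simplest explanation, whereas more stain at the same OD suggests increased attachment. This also catches an earlier peak that your endpoint missed. Look at the wells before dissolving the stain, since a heavy ring at the air interface could dilute a larger change on the oxygen-poor bottom. That may not apply to Paracoccus, but if the ring dominates, photograph and compare the bottoms separately.
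3. Include matching sodium or potassium chloride as a salt control, and check final pH and nitrite with strips or the Griess assay. Denitrification raises pH and nitrite can accumulate, and either could affect attachment. If pH shifts, add 50 mM HEPES.
4. If a difference survives, compare attached and planktonic cells directly by protein assay, and look at the surface under a microscope. A nitrate reductase mutant would then help separate respiration from sensing.

Keep the medium batch and rinsing consistent, since Paracoccus denitrificans biofilms are thin and their attachment depends on calcium. If nitrate is barely consumed, repeat in a jar with an anaerobic sachet, using nitrate in place of oxygen for growth, and interpret that as a separate condition.

If everything tracks OD, I'd report a modest increase in biofilm accompanying increased growth and move on.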